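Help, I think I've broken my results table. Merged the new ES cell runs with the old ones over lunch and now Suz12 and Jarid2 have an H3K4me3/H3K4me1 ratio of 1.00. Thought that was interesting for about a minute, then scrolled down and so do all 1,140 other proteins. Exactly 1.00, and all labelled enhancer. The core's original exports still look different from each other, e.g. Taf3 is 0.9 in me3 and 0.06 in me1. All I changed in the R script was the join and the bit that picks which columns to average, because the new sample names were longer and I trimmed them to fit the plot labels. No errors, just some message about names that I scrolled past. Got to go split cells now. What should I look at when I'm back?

You're almost certainly dividing a number by itself. My bet is that trimming removed the part of the names that distinguishes H3K4me3 from H3K4me1, so both averages now use the same columns. The message was probably R repairing duplicate names, and the core's exports look safe.

1. Restart R, rerun from the original exports and read that message. Print names() before and after trimming and joining. Endings such as ...2 or .1 indicate repaired duplicates, while .x and .y mean both tables had that column name. If the marks have become indistinguishable, remove the trimming step.

2. Print the columns selected for each average. The lists should have the expected replicate counts, and intersect() on them should return nothing. A pattern such as "H3K4me" matches both marks, so use explicit full names instead.

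3. If the lists are right, check the averaging and ratio lines for a copied variable name, such as the me3 columns feeding both means.

4. Follow Taf3 through each step. Your exported values should give a ratio of 15, assuming they're linear. If its me3 and me1 values already match straight after the join, check whether you read or joined the same table twice. Set the join key explicitly to protein accession and check it for duplicates.

The enhancer labels are probably a side effect, with a ratio of 1 missing your promoter cutoff and falling into the final else. Give ambiguous ratios and missing values their own categories.

The lasting fix is a small sample sheet listing full column name, mark, replicate, batch and short label. Select columns from that, and apply the short labels only when plotting. Add stopifnot(length(intersect(me3_cols, me1_cols)) == 0), using your own variable names, to catch a repeat.

If it's still tangled, run the old and new batches separately through the previous script with full names, and merge once Taf3 looks right in each.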